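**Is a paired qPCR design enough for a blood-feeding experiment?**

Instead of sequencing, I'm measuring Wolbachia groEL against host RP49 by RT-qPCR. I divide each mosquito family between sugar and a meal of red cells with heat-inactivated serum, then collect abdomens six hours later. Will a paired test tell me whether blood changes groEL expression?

It will only test that processed meal. Heating serum can remove the Wolbachia response before any instrument measures it, and pairing cannot restore it.

Divide each family three ways instead. Heat half of each donor's serum at 56°C for 30 minutes, leave half fresh, and mix each 1:1 with the same cells. Feed both alongside sugar. Calculate 2^−ΔCt, where ΔCt is groEL Ct minus RP49 Ct, and estimate all three paired contrasts with confidence intervals. Unheated versus sugar addresses blood feeding. Evidence is sparse, so check heating's effect yourself through unheated versus heated.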